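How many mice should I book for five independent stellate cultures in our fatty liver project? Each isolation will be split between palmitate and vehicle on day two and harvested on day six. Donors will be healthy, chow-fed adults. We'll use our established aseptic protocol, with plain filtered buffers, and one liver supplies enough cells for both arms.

Counting one culture per animal is risky whenever the organ itself may hold bacteria, because careful handling can't exclude them and every replicate can fail alike. Fatty liver work has such a case. Mice on the choline-deficient, high-fat diet CDAHFD can yield consistently contaminated preparations, probably seeded from the gut, and need antibiotics throughout isolation, starting at digestion.

That problem goes with disease in the living donor, however. Your mice are healthy and eat chow, and their cells first meet excess fat in the dish. Ordinary aseptic isolation works for such livers.

Book five mice, plus your normal allowance for a failed perfusion, and leave the buffers unchanged. Assign wells from each liver to both treatments, and analyse the results as five pairs, with the mouse as the unit of replication.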